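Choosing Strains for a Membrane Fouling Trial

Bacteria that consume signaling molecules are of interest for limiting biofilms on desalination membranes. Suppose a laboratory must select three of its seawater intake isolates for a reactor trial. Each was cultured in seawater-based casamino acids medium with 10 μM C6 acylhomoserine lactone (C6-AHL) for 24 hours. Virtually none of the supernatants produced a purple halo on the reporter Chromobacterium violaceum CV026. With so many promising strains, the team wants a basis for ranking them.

The signal was incubated in a seawater growth medium. Casamino acids and R2A media made with seawater can extinguish the CV026 response on their own, so these plates cannot support a ranking. Whether alkaline ring opening or reporter interference is responsible is unknown, and buffering may be insufficient. Repeat the screen with the cells transferred to phosphate-buffered saline (PBS).

1. Verify that AHL in cell-free PBS gives a strong halo after a full incubation.
2. Grow each strain in its preferred medium for about 24 hours, or until turbid.
3. Spin 0.5 mL for 5 minutes at 7,000 × g. Remove all the medium and rinse once with PBS to limit carryover.
4. Suspend the cells in 0.5 mL of 1× PBS with 10 μM C6-AHL (2 μg/mL).
5. Shake at 30°C and about 150 rpm overnight, for at most 24 hours. Include cell-free PBS with and without AHL.
6. Confirm a final pH below 7.5, since alkalinity itself inactivates AHL.
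7. Overlay LB agar with 5 mL of 0.7% soft agar containing overnight CV026 diluted 1:100. Pellet the samples and put equal supernatant volumes into 6 mm wells.
8. Read after 24 hours at 30°C. Score diminished halos only if the incubated AHL control is distinctly purple. Nearly universal positives still suggest an artifact.
9. Retest hits after killing the cells at 100°C for 15 minutes. Persistent halo loss points to adsorption or heat-stable activity.
10. Extract with ethyl acetate and measure AHL by liquid chromatography with mass spectrometry. Percent loss is 100 × (1 − sample signal / incubated control signal).

Select reactor candidates from the strains with confirmed depletion. Some active strains may be missed, because enzymes already secreted are discarded and PBS can stress cells that need salt. A saltier buffer, or the growth medium itself, is acceptable only if it passes the test in step 1.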